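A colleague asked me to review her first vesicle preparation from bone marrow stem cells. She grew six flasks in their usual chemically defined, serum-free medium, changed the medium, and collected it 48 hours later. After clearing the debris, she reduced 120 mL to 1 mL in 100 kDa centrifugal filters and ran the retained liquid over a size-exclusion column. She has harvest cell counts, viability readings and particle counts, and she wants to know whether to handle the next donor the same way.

Her procedure is sound, and she can repeat it.

A 100 kDa membrane causes trouble when serum is passed through it and the filtrate is used to feed cells. Most of the serum protein stays behind, along with much of the growth factor activity, so stem cells can slow down over a collection while still looking viable. That situation calls for another way of depleting the serum, such as polyethylene glycol precipitation.

Her cells, however, grew in their usual serum-free medium. There was no serum to deplete, and the medium met the membrane only after the cells had finished with it. Nothing was taken from their food. She also kept the retained fraction, which is where the vesicles collect, so this is an ordinary concentration step.

For the next donor, she should proceed as follows:

1. Seed at the same density and passage, and incubate an equal volume of medium without cells alongside the cultures.
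2. Collect after 48 hours, recording cell number and viability.
3. Spin at 300 × g for 10 minutes to remove cells, then at 2,000 × g for 20 minutes to remove debris.
4. Concentrate the supernatant in rinsed 100 kDa units at the manufacturer's recommended speed, without letting the membranes dry.
5. Run the concentrate over the column and pool the same fractions as before.
6. Process the cell-free medium identically, and count both preparations at equal final volumes with the same settings.

The difference between the two counts estimates her yield, and their ratio indicates purity. The blank is useful even with defined medium, because supplements can contain aggregates that register as particles. She should also carry it into any functional assay. Neither her medium nor her filters need to change.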